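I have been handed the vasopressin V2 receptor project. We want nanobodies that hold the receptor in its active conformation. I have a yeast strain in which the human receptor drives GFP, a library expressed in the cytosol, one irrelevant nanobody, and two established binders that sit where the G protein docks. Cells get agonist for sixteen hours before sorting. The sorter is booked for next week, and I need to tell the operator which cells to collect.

The natural first try is to take the dimmest cells, since a nanobody in that pocket ought to block signaling. But that considers only what each receptor does. Human receptors often reach the yeast surface poorly, and a stabilizer made alongside them may help more arrive. Below reporter saturation:

Output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor.

If surface receptor rose eightfold and each kept half its signaling, my cells would be four times brighter, and I would send them to waste. Enhancement can run from twofold to over tenfold, yet other pairs really do inhibit. I have to measure the direction.

First, I will put both binders and the irrelevant nanobody in the library vector and titrate agonist. At zero and maximal agonist separately, I will calculate (binder − background)/(control − background).

Second, those ratios will set my gate. Inhibition means collecting dim cells. Enhancement means collecting bright cells with agonist, cutting where benchmark cells are most enriched over controls, then loosening to keep twofold enhancers. If neither benchmark proves usable, I will save both tails separately.

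Third, I will counter-sort any bright pool without agonist and keep cells at control baseline, removing constitutive activators.

Fourth, I will retransform clones. An enhancer hit needs unchanged basal output and reproducibly higher maximal output, starting at twofold and adjusted for control scatter.

Fifth, I will measure surface receptor using a small luciferase fragment on its extracellular end and the complementary fragment anchored in the periplasm. Surface gains should track signaling gains, and the irrelevant nanobody should do nothing.

Sixth, I will check specificity with an unrelated receptor and state preference with an agonist-affinity shift.

The chaperone explanation rests on correlation at one mutant receptor, and this sorting scheme is untested on libraries. My own titration gets the final say.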